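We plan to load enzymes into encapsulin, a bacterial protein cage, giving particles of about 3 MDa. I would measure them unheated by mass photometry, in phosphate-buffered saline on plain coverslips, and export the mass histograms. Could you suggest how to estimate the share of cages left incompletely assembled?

Normally you would total the lighter counts, but that assumes each represents a small particle. Unheated, genome-filled rAAV8 vector on bare glass produces broad counts below 2 MDa even when ultracentrifugation shows nothing smaller than capsids. If encapsulin behaves similarly, you would underestimate assembly.

Display the negative masses, which mark particles leaving the surface, and measure buffer alone. Look for a spread at both signs that requires cages and follows their departures. If you find one, exclude it from your estimate unless sedimentation velocity ultracentrifugation confirms partial cages.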